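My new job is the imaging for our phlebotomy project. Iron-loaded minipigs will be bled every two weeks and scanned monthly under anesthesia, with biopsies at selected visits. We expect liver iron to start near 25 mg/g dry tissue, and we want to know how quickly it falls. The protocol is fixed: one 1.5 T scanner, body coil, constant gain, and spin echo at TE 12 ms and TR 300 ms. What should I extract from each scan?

Most people would divide liver signal by paraspinal muscle signal to make the months comparable. But in minipigs at TE 12 ms, TR 300–1000 ms and up to 34 mg/g, that division worsens the fit to biopsy on at least one scanner of our field strength. Our TR is where it hurts most, costing around 0.2 in R², and I need that precision to follow a gradual decline. At TR 1200 ms I would keep the ratio, but I can't change the timing.

So I'll average a 10 × 10 mm patch of even liver, away from vessels and artifacts, and call that S. The biopsy visits give me ln(iron) = a + bS, and other visits get exp(a + bS).

Since S has arbitrary units, scanner drift could pass for depletion. A phantom goes into every session. I'll also record muscle and compare both models' prediction errors, withholding one entire pig at a time. A tie or a win for the ratio, or both tissues moving together between sessions, would send me back to it. Otherwise, my depletion curves will come from liver signal alone.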